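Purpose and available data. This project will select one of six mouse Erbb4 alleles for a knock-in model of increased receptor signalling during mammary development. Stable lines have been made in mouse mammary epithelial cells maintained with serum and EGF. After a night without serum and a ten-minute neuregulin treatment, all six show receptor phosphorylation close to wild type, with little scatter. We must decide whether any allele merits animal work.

No allele will be dropped on these data. Activating receptors can match wild type after a short pulse, however precise the replicates, and differ only after days of growth factor withdrawal. Our primary endpoint will therefore be phosphorylation under the deprivation used to assess growth.

1. Thaw early passages and confirm expression, since wild-type receptor can fade during months in EGF despite antibiotic selection.
2. Set the duration with a withdrawal time course comparing human wild-type ERBB4 with the activating variant S303F. Include day 8, which works in MCF10A cells, although that evidence is narrow and establishes no optimum.
3. Plate the alleles, mouse wild type, empty vector and the human control pair in complete medium, sparsely enough to last the experiment.
4. The next day, day 0, wash and change to medium lacking EGF but retaining serum and other supplements. Maintain each line with and without 50 ng/mL neuregulin-1β, on one feeding schedule.
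5. Lyse on the chosen day. Blot for phospho-ERBB4, total ERBB4 and a loading control, with phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK as support.
6. Divide each phospho/total ratio by that of the corresponding wild type in the same medium. Report total receptor as well, because withdrawal can alter it.
7. In parallel, seed 2,000 cells per well in 96-well plates and apply the same media. Divide final viability by day 0 viability and normalise to wild type, which can itself support growth with neuregulin.

An allele qualifies if its phosphorylation reproducibly exceeds wild type, preferably with increased growth. There is no established fold-change threshold. If S303F fails to separate, that run's negatives will not be interpreted. Remaining negatives will be retested in IL3-deprived Ba/F3 cells, since activity often shows in only one model.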